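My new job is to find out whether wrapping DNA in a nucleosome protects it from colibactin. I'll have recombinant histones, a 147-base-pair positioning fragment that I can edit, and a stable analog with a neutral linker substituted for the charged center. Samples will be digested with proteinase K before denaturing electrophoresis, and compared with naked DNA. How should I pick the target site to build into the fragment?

Bound histones might shift the bands, but the protease step disposes of that worry.

What bothers me is that I'd be choosing a target for a reagent with a site-reading group removed. If a group pulls a molecule toward some sequences and pushes it away from others, removal takes away both influences. The result could be a new favorite, and not simply indifference.

Colibactin's center probably works this way, attracted by AT-rich grooves and obstructed by guanine. If I insert its natural target, the analog might largely ignore it and react at GC-containing stretches elsewhere in the fragment. I'd then credit protection to a site I was hardly measuring. For nucleosomes this is only a suspicion, since the evidence is from one analog on short duplexes.

Still, that analog's preference is reversed even though its reactive groups remain, so I can't borrow colibactin's site untested. I'll begin with short single-site duplexes, swapping in one or two GC pairs at central, reacting and flanking positions. I'll rank them below saturation with the analog, and separately with producing bacteria against an isogenic nonproducer, keeping pH matched where possible. Then I'll map reacting bases on the full fragment, both naked and wrapped, by heat depurination, piperidine cleavage and a sequencing gel. If the agents differ in ranking or position, I'll insert the native site and use the bacteria for the protection experiment.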